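An analyst who finds nearly every expected metabolite in a mass spectrometry run naturally assumes that the detection settings are adequate. On some instruments, however, the default intensity filter preserves each main ion while removing its weaker relatives. The software needs those relatives to calculate the compound's mass, so annotation fails despite apparently good detection.

A cell engineer may likewise assume that clones given a gene for the repressor CRY1 will contain extra protein. Functional clones can contain less, possibly owing to feedback, and a screen for abundance rejects them. In each case, a requirement based on the expected positive removes real cases unexamined.

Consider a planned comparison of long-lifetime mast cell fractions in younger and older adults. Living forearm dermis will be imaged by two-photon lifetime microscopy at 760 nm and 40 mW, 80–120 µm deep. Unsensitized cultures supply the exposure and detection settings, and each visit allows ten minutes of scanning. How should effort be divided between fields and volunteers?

Replication cannot restore cells that detection excludes. Bright cells, like main ions, will make every session look successful. Meanwhile, as with the clones, the cases expected to give more signal give less, although no common mechanism is implied. Long-lifetime cells lead by about 1.4-fold in unsensitized culture, but short-lifetime cells lead by about 2.6-fold in living skin. This unexplained reversal could depress the measured fraction in both age groups and distort their difference.

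Exposure and threshold must therefore be set for the dim, long-lifetime cells before replication is calculated. Pilot both lifetime groups at matched depths in each age band. At fixed, safe power, use exposure = pilot time × required photons / dim-group pilot photons. Ten minutes may then hold only about a third as many fields as bright cells would permit. Check that longer rescans at a lower threshold leave the fraction unchanged, and use the variation within and between people at those settings to choose the numbers of fields and volunteers.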